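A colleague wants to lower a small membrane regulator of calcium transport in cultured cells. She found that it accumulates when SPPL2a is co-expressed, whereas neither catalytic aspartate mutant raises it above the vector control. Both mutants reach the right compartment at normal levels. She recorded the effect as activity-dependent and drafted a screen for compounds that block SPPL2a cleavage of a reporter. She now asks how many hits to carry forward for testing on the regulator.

Before choosing a number, she needs to establish that blocking cleavage should lower the regulator at all. Her data show only that the aspartates are required. They might form part of a contact that protects the uncleaved regulator, in which case her screen would select for the wrong property. Correct expression and localization cannot exclude this.

She should repeat the transfections with an added PAL-motif mutant, verified as normally expressed, correctly localized and inactive on her reporter. This stops cleavage while preserving both aspartates. She should then estimate the retained effect, (mutant − vector)/(wild type − vector), with replicate uncertainty, and compare co-precipitated protease after correcting for regulator recovery.

The screen is justified if all inactive mutants bind yet fail to raise the regulator. A PAL value near one means that cleavage is unnecessary, and she should screen directly on regulator abundance or binding. Loss of both effect and binding throughout leaves her premise untested.

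Nobody knows how common such protection is, but these transfections cost far less than a misdirected screen.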